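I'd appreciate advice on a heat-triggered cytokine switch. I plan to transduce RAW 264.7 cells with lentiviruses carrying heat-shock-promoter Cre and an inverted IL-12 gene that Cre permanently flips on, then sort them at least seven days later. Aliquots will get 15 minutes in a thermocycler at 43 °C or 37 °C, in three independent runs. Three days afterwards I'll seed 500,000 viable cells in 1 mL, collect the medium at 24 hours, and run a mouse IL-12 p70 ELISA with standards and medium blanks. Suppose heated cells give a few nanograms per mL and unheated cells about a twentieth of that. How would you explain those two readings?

Your switch turns a brief stimulus into a permanent DNA change. Heat activates HSF1, which drives a pulse of Cre expression, and Cre flips the IL-12 gene into its working orientation. Those cells and their descendants keep secreting after the heat response fades. Any Cre made at 37 °C leaves an equally permanent record.

Because these are macrophages, it is reasonable to ask whether the IL-12 could be their own. That would require sustained production of both p35 and p40, since your ELISA detects the p70 heterodimer. RAW 264.7 cells make little p70 even with strong microbial stimulation, and heat alone is not an effective inducer. Your collection also begins three days after heating and at least ten days after transduction, which both groups underwent. Endogenous secretion is therefore very unlikely to account meaningfully for either reading.

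The few nanograms per mL from heated cells show that the switch fired and stayed on. Since you seed equal numbers of viable cells, the difference represents roughly twentyfold greater average output per cell.

The unheated reading, roughly 100–200 pg/mL, is most likely promoter leak. Basal activity or ordinary culture stress produces enough Cre to flip the gene in a small minority of cells, which accumulate from transduction onwards. If output per switched cell is similar, the unheated culture contains about a twentieth as many switched cells as the heated one.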